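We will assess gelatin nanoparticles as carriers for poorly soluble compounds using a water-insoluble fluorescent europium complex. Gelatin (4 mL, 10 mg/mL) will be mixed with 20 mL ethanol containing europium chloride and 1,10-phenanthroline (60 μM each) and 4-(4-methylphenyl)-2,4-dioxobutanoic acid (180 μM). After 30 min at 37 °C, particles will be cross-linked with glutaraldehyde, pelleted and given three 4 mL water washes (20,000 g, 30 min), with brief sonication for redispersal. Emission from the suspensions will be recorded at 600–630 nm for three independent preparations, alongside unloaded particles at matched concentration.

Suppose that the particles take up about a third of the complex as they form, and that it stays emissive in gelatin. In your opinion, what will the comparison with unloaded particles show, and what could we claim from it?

The comparison rests on a distinctive signal. The diketonate and phenanthroline ligands absorb ultraviolet light and pass the energy to europium, which emits a narrow band near 612–615 nm. Glutaraldehyde-cross-linked gelatin scatters light and fluoresces broadly, but it cannot produce that band, and the matched unloaded particles measure this background.

Could the emission come from complex left in the liquid? The mixture contains at most 1.2 µmol of complex, so about 0.4 µmol enters the particles and 0.8 µmol stays in the ethanol-rich supernatant, which is discarded. If roughly 0.1 mL remains with each pellet, about 3 nmol carries over, already under 1% of the loaded amount. Each 4 mL wash then dilutes that roughly fortyfold. Sonication is also an unlikely source of appreciable free signal, because it is brief, the matrix is cross-linked, and a water-insoluble complex has little tendency to leave the particles for water. Anything that dissolves in the earlier rounds is poured away. Free complex is therefore too minor to alter the interpretation.

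All three loaded preparations should show a clear europium peak near 612–615 nm, while unloaded particles give only a weak, featureless background. You could claim that gelatin nanoparticles take up this water-insoluble complex, retain it through cross-linking and washing, and keep it dispersed and luminescent in water, which supports their use as carriers for similar poorly soluble compounds.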